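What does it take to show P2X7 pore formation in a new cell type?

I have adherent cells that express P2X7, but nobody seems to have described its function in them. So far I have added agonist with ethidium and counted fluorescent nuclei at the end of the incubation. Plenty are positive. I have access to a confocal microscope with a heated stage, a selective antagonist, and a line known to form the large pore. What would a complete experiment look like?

Run TO-PRO-3 alongside ethidium, in parallel wells of your cells and the known line. The canonical pore carries cations up to about 900 Da, but ethidium bromide is only 394 Da as the salt, against 671 Da for TO-PRO-3. Cells can look fully positive with the smaller dye and still shut out the larger one.

For each dye and cell type, prepare vehicle, agonist, and agonist-plus-antagonist wells. Separately, confirm activation with a calcium signal that requires calcium in the bath and is weakened by the antagonist.

Replace your single count with a movie, because similar totals can mask very different starting times. Take a frame every few seconds for no less than 20 minutes at 37°C under pH control. Excite ethidium at 543 nm and detect near 605 nm. For TO-PRO-3, excite at 633 nm and detect near 661 nm.

Define a positive cell for each dye as one exceeding the vehicle mean by three standard deviations, and report both the percentage positive and the onset time. Discard shedding cells, since they can stain with or without pores. Note any blebbing, and assess caspase-3 and viability around 20 hours later.

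There are three main outcomes:

- Both dyes enter your cells and the antagonist inhibits them. This supports the canonical pore.
- Your cells admit only ethidium while the known line admits both. Describe this as ethidium permeability with no detectable large pore under your conditions, and increase the dose or duration to see whether TO-PRO-3 is merely slow.
- The known line also excludes TO-PRO-3. The assay needs troubleshooting.

After the second outcome, search for shortened receptors with splice-junction PCR and an antibody that does not need the C-terminus. Repeat the assay after differentiation too, which may shift both receptor forms and uptake.

Evidence for this dye pattern is narrow, and truncation is not a proven cause, so rely on your own controls. The assay will not reveal ethidium's route, and the dyes' different charges prevent you from assigning a precise size cutoff.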